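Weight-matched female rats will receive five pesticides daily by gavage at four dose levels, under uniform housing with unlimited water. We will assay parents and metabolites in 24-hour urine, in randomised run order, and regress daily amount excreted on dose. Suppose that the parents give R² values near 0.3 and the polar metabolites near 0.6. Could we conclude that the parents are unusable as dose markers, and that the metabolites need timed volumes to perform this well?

Instrument drift is an obvious suspect in any dose series, but your randomised run order keeps it from lining up with dose.

Both conclusions, however, would rest on adjusted values whose unadjusted versions you never examine. An adjustment is a trade, in which one source of variation is removed and the uncertainty of another measurement is accepted. When the design has already suppressed that source, the trade can be a bad one.

You would be trading dilution for the error in collected volume. Dilution is probably modest in day-long samples from rats kept alike, and the parents' concentrations may scarcely depend on flow. Their poor showing could therefore be partly of your own making. The metabolites might reach nearly the same fit without volumes, with their remaining scatter probably reflecting absorption, metabolism and assay recovery.

Neither conclusion would follow. In this kind of experiment, expressing results as amounts can lower the dose correlation for most analytes, parents above all. Polar metabolites sometimes lose as well, and their gains run to roughly 0.01 to 0.06 in R², though those figures have a thin basis. Please fit concentration first, and test whether volume depends on dose. Compare the two measures in the same rats, with an interval for each R² difference from bootstrapping animals within dose groups. Dismiss a parent only if its concentration also performs badly, and claim a need for volumes only where that interval supports a worthwhile gain.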